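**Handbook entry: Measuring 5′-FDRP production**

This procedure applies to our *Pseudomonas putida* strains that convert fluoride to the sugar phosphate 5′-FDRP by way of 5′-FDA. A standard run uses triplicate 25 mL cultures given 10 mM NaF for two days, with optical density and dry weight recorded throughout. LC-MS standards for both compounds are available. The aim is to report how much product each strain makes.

1. **Keep and assay the supernatant.** Expect most 5′-FDRP there despite its charge, so pellets alone can give a false negative. Fluoride can damage membranes even in normally growing cultures.
2. Sample medium and cells before feeding and at 2, 24, and 48 hours, because released product builds up. Calibrate in medium below 1 µM.
3. Save the wash and spike duplicate fractions before processing to measure recovery. Uncorrected pellet losses inflate the outside share.
4. Calculate concentration × volume ÷ recovery for medium (M), wash (W), and pellet (P), scaled to equal culture volumes. Report the sum per dry weight and the extracellular share, M/(M + W + P). If P is unquantifiable, substitute the quantification limit, making the share a lower bound.
5. Locate 5′-FDA separately, since it may remain inside.
6. At 24 hours, compare propidium iodide fluorescence per cell density in producers and nonproducers given NaF, equimolar NaCl, or neither. Extra staining only with NaF implicates fluoride, but cannot distinguish product leakage from export.
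7. Recheck each new host or product, because the supporting evidence is narrow.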